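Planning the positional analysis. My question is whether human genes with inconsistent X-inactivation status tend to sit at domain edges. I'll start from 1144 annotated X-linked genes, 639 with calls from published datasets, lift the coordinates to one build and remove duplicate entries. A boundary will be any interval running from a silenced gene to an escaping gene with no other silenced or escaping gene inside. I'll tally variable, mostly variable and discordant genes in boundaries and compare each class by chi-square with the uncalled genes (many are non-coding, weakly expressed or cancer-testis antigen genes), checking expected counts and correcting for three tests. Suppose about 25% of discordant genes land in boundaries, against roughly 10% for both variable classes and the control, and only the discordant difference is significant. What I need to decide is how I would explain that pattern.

If this enrichment proved false despite sound counts and corrections, I would first suspect the uncalled control. Cancer-testis genes cluster in particular regions, which could keep them out of boundaries and lower the baseline. But to erase the effect, the proper baseline would have to approach 25%. Both variable classes were callable and also sit near 10%, so a bias that large is unlikely.

I also wonder whether the definition manufactures the pattern, since discordant genes cannot close an interval, while silenced and escaping genes can never lie inside one. However, variable and uncalled genes are treated identically, so that rule alone would not single out discordant genes.

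I would therefore read this as a real, roughly 2.5-fold enrichment of discordant genes at domain edges. The likeliest explanation is that genes between silenced and escaping chromatin show partial or context-dependent escape, so different cell types, assays and thresholds classify them differently. Consistently variable genes show no such preference, suggesting that their variability is more gene-specific. I would present the mechanism as a hypothesis, since position cannot distinguish shifting edges from borderline measurements, and note that three quarters of discordant genes lie elsewhere.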